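What else could give your signal? In anion-exchange chromatography, unwashed glass vials add a peak almost exactly where arginine emerges, probably from material released by the surface. The two are integrated together, so dilute samples read high.

In beer from fungus-infected malt, an infection marker has the mass of the familiar compound coumaroylserotonin. Breaking it into fragments reveals a different molecule. In both cases, one matching measurement invites the expected name.

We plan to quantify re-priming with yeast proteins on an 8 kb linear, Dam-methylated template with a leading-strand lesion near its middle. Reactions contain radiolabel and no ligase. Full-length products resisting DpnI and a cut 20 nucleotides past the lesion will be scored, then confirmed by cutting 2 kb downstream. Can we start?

Not yet, because neither test excludes another species that behaves alike. Lagging-strand daughters add to the band as the vial peak adds to arginine. Some resist the near cut, for unknown reasons, and they are duplex at the distant site, so an inflated estimate would appear confirmed. As with the beer marker, examine the pieces.

1. Stagger three unique sites from about 20 to 85 nucleotides downstream. Re-priming gaps can exceed this span.
2. Cut near the origin, isolate full-length DNA, and digest with DpnI plus the nearest one, two or three enzymes.
3. Run native then denaturing gels.
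4. Use the shortest window that clears Okazaki fragments and retains stalled and restart strands. Report a lower bound.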